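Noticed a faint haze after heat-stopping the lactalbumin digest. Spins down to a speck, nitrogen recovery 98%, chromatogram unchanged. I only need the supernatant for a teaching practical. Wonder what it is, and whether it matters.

It's most likely a trace of heat-aggregated protein, and it doesn't matter for your practical. With 98% nitrogen recovery and an unchanged chromatogram, you've lost nothing of consequence, and the missing 2% is within ordinary measurement error anyway.

A faint haze is common after a heat stop. Heating unfolds the protease along with any undigested lactalbumin, and these clump together, sometimes taking a few hydrophobic peptides with them. A little calcium phosphate can also come out on heating if your preparation carries milk minerals or you used phosphate buffer with calcium. Very little solid is needed to scatter light, which is why a visible haze spins down to just a speck. I wouldn't spend time identifying it.

Cool the digest before clarifying it, so that anything that comes out in the cold is removed too. Spin at about 10,000 g for ten minutes, or 3,000 to 4,000 g for twenty in a larger bench centrifuge, and pipette off the supernatant. If the students will run it on an HPLC or read UV absorbance, pass it through a 0.22 or 0.45 µm low-binding filter as well.

Keep it in the fridge if the class is within a day or two, and otherwise freeze it in bench-sized portions at −20 °C, since microbes grow readily in peptide solutions. Thaw and mix well on the morning, and give it another quick spin if a little haze has returned.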